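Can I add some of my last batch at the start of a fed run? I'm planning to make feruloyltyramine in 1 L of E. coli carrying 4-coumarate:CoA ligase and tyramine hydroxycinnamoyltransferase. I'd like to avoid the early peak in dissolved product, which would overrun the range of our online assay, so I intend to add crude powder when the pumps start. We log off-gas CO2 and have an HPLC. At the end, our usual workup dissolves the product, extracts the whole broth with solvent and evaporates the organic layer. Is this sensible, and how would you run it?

Go ahead and add the powder. Seeding removes the temporary peak in dissolved product, which is just what you want from it.

Seeds become a problem when feruloyltyramine is collected as a solid, since seeded broth tends to clog a coarse filter. Your workup dissolves the product and extracts the whole broth, so the precipitate never has to pass over a filter. That objection does not apply to you, and you have nothing extra to test.

Run it as follows.

1. Grow the cells in glucose-fed M9 medium at pH 7, keeping dissolved oxygen above 30%.
2. Induce with IPTG and express overnight at 16 °C. Then move to 28 °C and begin production at an OD600 near 70.
3. Weigh out seeds equal to about 5% of the product you expect, which is 0.05 g for each expected gram. Crude material works, so there is no need to purify it. Add it as the feed starts and record the amount.
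4. Feed ferulic acid at about 5 mM/h with a 10% molar excess of tyramine, or about 5.5 mM/h. Resist doubling the rate, because 10 mM/h causes lasting suppression of respiration and loses most of the titer.
5. Watch the off-gas CO2. It will still drop when feeding begins, even with the peak gone. This is temporary, so keep the pumps running.
6. Measure total product by diluting well-mixed whole broth in 0.1 M CAPS at pH 11 and running it on the HPLC. Your online assay sees only the dissolved share. Subtract the product you added as seeds when you report what the cells made.
7. Harvest once total product levels off and respiration fades late in the run.

Budget for the same titer that you would get without seeds, and put the whole broth through your usual extraction.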